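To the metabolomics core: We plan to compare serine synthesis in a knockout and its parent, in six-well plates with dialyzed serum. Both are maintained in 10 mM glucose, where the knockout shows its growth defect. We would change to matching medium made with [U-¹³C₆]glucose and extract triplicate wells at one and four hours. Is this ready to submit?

You are labeling with the nutrient that the cells live on, so we checked how readily it reaches the pathway. A nutrient that arrives slowly leaves the precursor barely labeled, and differences in its products become too faint to judge. That is the difficulty in galactose cultures, which call for a brief glucose spike into their existing medium.

Your cells, however, already grow and show their defect on glucose. It labels 3-phosphoglycerate within minutes, and there is no galactose-dependent state to preserve. Go ahead with the medium change and both harvests as written. We will report M+3 fractions for 3-phosphoglycerate, phosphoserine and serine, corrected for natural abundance.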